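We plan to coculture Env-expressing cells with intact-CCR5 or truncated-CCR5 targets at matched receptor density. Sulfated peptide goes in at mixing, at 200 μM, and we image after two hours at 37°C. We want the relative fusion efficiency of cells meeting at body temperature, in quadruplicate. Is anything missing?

A single temperature for dissimilar candidates can conceal what one could do elsewhere, much as an alkaline screening buffer underrates RNA-making enzymes that prefer acid. Truncated CCR5 apparently engages slowly and needs peptide to do so, and its capacity is best revealed by a hold near 27°C with peptide throughout.

That is a bias only when you want performance under favourable conditions. You have specified body temperature, so any slowness there belongs in your answer, and a cool hold would measure something else. Run it as written. Subtract the usual truncated-receptor background without peptide, divide by intact fusion, and report the result as rescue at 37°C.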